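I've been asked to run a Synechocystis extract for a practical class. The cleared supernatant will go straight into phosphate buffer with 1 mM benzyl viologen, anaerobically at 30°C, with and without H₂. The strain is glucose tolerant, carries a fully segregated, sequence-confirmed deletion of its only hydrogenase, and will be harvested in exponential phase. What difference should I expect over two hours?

I'm putting a crude mixture into a delicate reaction, and whatever comes along could hold the signal down. With hydrogenase extracts, that can mean a halved rate and an early stall, probably from small inhibitors or leftover oxygen. Ordinarily I would desalt anaerobically and add 2.5 mM reduced glutathione.

But suppression misleads only when there is activity to hide. This strain cannot make the enzyme, and we know that independently of the assay. Any inhibitors present will leave the answer at zero.

I expect no H₂-dependent reduction, with any background drift common to both conditions. I'll use the supernatant as it comes and record the two traces.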